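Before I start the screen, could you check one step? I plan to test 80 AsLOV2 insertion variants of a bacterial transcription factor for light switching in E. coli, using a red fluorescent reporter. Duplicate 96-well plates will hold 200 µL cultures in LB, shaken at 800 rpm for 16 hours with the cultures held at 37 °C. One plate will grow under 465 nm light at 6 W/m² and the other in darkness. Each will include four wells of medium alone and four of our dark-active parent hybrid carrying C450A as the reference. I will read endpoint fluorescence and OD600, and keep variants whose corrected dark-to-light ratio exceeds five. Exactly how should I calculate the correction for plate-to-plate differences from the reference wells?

The natural correction is to divide each variant's dark-to-light ratio by the reference's ratio. That works only if the reference doesn't switch, so suppose our C450A wells come out dimmer in the light. What could have done that?

Temperature is held at 37 °C, the blanks handle medium background, and dividing by OD600 largely handles differences in cell density. Reporter bleaching or general light stress should affect the variants too, and those are effects we want to cancel.

But C450A itself might respond. The mutation prevents the cysteine adduct, yet the flavin remains bound and can be photoreduced to the neutral semiquinone. That protonates N5, as the adduct does, and can drive LOV signaling. Our light is modest, but it lasts 16 hours, and dense LB cultures can become oxygen-limited despite shaking, which would slow reoxidation. We therefore can't assume this hybrid stays dark-locked.

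Its response would look exactly like a plate difference, and we would divide away real switching. If the reference switched twofold, a true eightfold variant would score 8/2 = 4 and be discarded. Replicate C450A wells wouldn't reveal the problem, whereas a reference with no LOV domain would.

So let's add four wells per plate of the transcription factor without the insertion, using the same vector, strain and reporter, and normalize to those. They fit, since 80 + 4 + 4 + 4 = 92 wells.

For every well, we calculate S = (fluorescence − mean blank fluorescence)/(OD600 − mean blank OD600), using that plate's own blanks. The correction factor is K = (mean S of the LOV-free wells in darkness)/(mean S of the LOV-free wells in light). Each variant's corrected ratio is then (S in darkness/S in light)/K, and we keep those above five.

We should expect K to be fairly near one, and we can be confident that it contains no LOV switching. Whether C450A responds under our conditions is an open question, and scoring it like any other variant will tell us.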